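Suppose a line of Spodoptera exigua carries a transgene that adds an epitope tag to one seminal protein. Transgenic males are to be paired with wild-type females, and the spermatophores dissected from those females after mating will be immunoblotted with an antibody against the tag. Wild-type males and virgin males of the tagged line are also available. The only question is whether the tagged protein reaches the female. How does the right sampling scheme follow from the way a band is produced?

The females are wild type, so only the male can make the tag. The choice of sample follows from that fact.

Start with what a dissected spermatophore contains. It forms against the female's tissues and secretions, so for any protein we can write:

Band signal = male contribution + female contribution + antibody background.

Ordinarily both of the first two terms are unknown, and the same ambiguity applies to any enzyme that cuts the protein. This matters when one asks whether processing needs the female's continued presence. For that question in S. exigua, one removes her five minutes into copulation and collects the spermatophore that the male completes outside her. The seminal protein PBP4 is still cleaved there, likely by a male protease.

For the tag, however, the female contribution is zero, which leaves:

Band signal = male contribution + antibody background.

A mating with a wild-type male reveals the background. Any specific signal beyond it came from the transgenic male, whichever sex may have cut the protein along the way.

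Next, consider what transfer means. The protein must be found inside a female. A spermatophore finished outside her would show what the male releases, but would not show that she received it. Dissection is therefore the right way to collect.

1. Let transgenic males mate to completion with wild-type females.
2. Do the same with wild-type males as a negative control.
3. Dissect the spermatophores from both groups of females at the same interval after coupling, and extract them identically.
4. Blot for the tag, including accessory glands from virgin transgenic males to show the protein before transfer.
5. Look for signal present after transgenic matings and absent after control matings.

Let the pairs finish undisturbed, and count a tag-specific band in the dissected spermatophores as evidence of transfer.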